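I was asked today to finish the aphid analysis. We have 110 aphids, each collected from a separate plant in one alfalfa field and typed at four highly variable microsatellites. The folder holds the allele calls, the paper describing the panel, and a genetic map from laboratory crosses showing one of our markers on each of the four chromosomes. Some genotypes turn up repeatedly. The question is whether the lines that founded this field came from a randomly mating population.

I will use the standardized index of association, r̄d, whose permutation test assumes that my columns can be inherited separately. That can fail with published panels of unknown position, where two names may cover overlapping DNA. Such a pair raises r̄d without any clonality, and I would have to drop one member before defining clones.

The map settles that question, since every marker is on its own chromosome. I have nothing to prune, and dropping a marker would only waste information.

I will therefore define multilocus genotypes from all four and look at the genotype accumulation curve to see whether they resolve the lines. Then I will keep one aphid per genotype and run poppr's `ia` with 999 permutations. I will show the full sample too, but the corrected result answers the question about founders, because summer reproduction multiplies each line.

A nonsignificant value will be consistent with random mating, although four loci give modest power. A significant one will deserve a biological explanation, such as persistent asexual lines or a mixture of lineages.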